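This guidance is for designing and validating conditional alleles in which an artificial intron, such as SCON, splits an internal coding exon into upstream part A and downstream part B. The cassette should splice out harmlessly until Cre removes its branch point, leaving a retained remnant containing stop codons. However, transcripts can lose both the cassette and B. At an affected locus in embryonic mouse forebrain, a minority do so before Cre and essentially all afterwards. Distant qPCR assays then overestimate intact mRNA: they can look normal before Cre, and read about a fifth of wild type in recombined homozygotes with no detectable intact transcript.

The skipping occurs when the cassette's donor, which survives Cre, joins the next native exon's acceptor. That donor may outcompete the native one, or B may instead be poorly recognised through the cassette's branch point and acceptor. Very long flanking introns might also contribute.

Run qPCR across the junction of B and the next exon, alongside a distant junction, expressing each as 100 × 2^(−ΔΔCt) percent of wild type. The B junction reveals losses that the distant assay misses.

Results differ between labs, so check your own allele's splicing in wild-type, unrecombined and recombined samples. One way is RT-PCR from the preceding exon to two or more downstream exons, sequencing even faint extra bands. Skipping shortens the product by B's length, whereas retained SCON adds 189 bases before Cre or 55 afterwards.

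If skipping appears before Cre, phenotype with both wild-type and Cre-negative controls, or try another site. In-frame skipping after Cre could preserve protein function. The first remedy to try is a site where B's length is not divisible by three and joining A to the next exon creates an early stop. This should disable the skipped product, though it does not prevent skipping. Confirm protein loss where possible.

Skipping after Cre can also occur with another artificial intron, DECAI, but assume neither that it is rare nor that it is typical. In human cells, some artificial introns leave splicing or expression apparently normal without Cre, while mis-splicing can abolish expression elsewhere. The remnant can also be retained as intended, although finding it does not exclude skipping. The usual expectation holds when several primer pairs from the preceding exon show normal splicing before Cre and only retention afterwards, and the B junction matches wild type before Cre.

By default, at any internal exon, choose a frameshifting site even when splice predictions look unchanged, and measure the B junction before and after Cre.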